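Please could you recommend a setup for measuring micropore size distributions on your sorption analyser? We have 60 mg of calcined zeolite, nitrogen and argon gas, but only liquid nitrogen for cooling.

I'd use argon at 77 K, cooled with your liquid nitrogen. Argon has no quadrupole moment, so its filling pressure reflects pore size more faithfully than nitrogen's, which is shifted by cations and acid sites. Your 60 mg is enough, giving roughly 20 to 40 m² in the cell for a typical zeolite. Check first that the analyser has a turbopump and a low-pressure transducer, ideally 0.1 Torr, and that the software has a zeolite model for argon at 77 K.

Use a narrow cell with a filler rod. Degas under vacuum, ramping at 1 to 2 °C/min to 120 °C, holding for an hour, then heating to 300 to 350 °C for 8 to 12 hours. Backfill and reweigh for the dry mass, since water can account for 10 to 20%. Degas again briefly on the analysis port if possible, and measure the helium free space after the isotherm, because trapped helium distorts the lowest points.

Start near a relative pressure of 10⁻⁶, or lower if the gauge allows, with doses of about 3 to 5 cm³/g STP through micropore filling. Allow at least 10 minutes per low-pressure point and one to two days overall, with a full Dewar. Argon's saturation pressure at 77 K is about 205 Torr for the solid or 230 Torr for the supercooled liquid, so use whichever your model assumes. Fit with a cylindrical-pore NLDFT kernel, or a spherical one for cage zeolites, and don't substitute an 87 K kernel.

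Nitrogen at 77 K is the better choice if you lack the argon kernel, or mainly want micropore volume, BET area or larger mesopores, though its micropore sizes are best treated as comparative. Argon at 87 K is the preferred standard if you can borrow a cryostat or liquid argon. For eight-ring zeolites, where both gases may diffuse too slowly, use CO2 at 273 K. A reference ZSM-5 run first will reveal leaks or poor equilibration.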